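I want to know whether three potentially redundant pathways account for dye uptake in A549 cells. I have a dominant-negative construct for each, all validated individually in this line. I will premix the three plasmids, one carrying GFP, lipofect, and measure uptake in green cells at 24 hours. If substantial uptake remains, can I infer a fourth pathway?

Ineffective inhibitors are the usual objection, but your validation answers that. The weak point is letting one signal certify something it does not measure. Cells then get misfiled, and the contrast between groups fades. In injured mouse hearts, a fibroblast activation reporter initially misses most activated cells, probably because it lags, so the supposedly inactive fraction is full of them.

Your misfiled cells would be green ones lacking an inhibitor. With redundant pathways, a single open route could sustain uptake, making the known three look less important and suggesting a fourth that need not exist.

So no, you can't infer it. Only around half of expressing A549 cells detectably express all of three lipofected plasmids, even with thousands of copies aboard. The reason is unknown, and adding DNA doesn't close the gap. Tag each construct with a distinguishable reporter that avoids your dye, and fix each cutoff with a mixture omitting that construct. Measure uptake in live singlets that clear all three cutoffs, and consider another pathway only if it persists there.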